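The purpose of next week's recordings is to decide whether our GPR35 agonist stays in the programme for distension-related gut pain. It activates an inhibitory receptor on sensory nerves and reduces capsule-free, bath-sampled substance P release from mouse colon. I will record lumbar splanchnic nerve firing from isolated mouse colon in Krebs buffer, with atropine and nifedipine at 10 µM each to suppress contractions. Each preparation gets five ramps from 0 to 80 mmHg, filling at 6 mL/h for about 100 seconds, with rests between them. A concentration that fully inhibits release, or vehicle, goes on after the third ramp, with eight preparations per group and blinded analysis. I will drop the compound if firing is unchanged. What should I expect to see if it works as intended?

The electrode will pick up action potentials generated as the colon wall stretches. For a fall in those spikes to follow from reduced substance P release, either the peptide must be helping to drive them or the receptor must separately reduce excitability. Neither has been shown, so I need to check whether this preparation could reveal a working drug.

Rundown across repeated ramps could mimic inhibition, but three preceding ramps and a time-matched vehicle group cover that. A change in compliance could alter the stimulus, but each ramp delivers only about 170 µL into a relaxed colon, and responses can be compared at matched pressures. Eight preparations per group should reveal a large, consistent effect, so numbers are not my main worry.

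The source of the firing matters more. Stretch opens mechanosensitive channels directly, with no transmitter release required. Substance P acts largely as an amplifier, sensitising endings and promoting contraction and inflammation. Here the tissue has no stated sensitising treatment, and nifedipine suppresses the contractile route. If the peptide contributes little to the control response, even abolishing its release removes little firing. An inhibitory receptor could also open potassium channels and dampen the endings directly, but a release assay cannot establish that, because reduced calcium entry alone would explain its result. A compound that prevents painful hypersensitivity could therefore leave all five ramps looking normal.

I expect little or no change relative to vehicle even if the agonist works as intended, and I am moderately confident of that. The risk is discarding a useful compound, so I would not drop it on this result. I would add a sensitised comparison, giving agonist or vehicle before a stimulus that releases peptides, such as a TRPA1 agonist, having first confirmed that this enhances distension responses in your buffer and that an NK1 antagonist blunts the enhancement. Success would be a smaller rise in firing, and failure there would be a sound reason to stop.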